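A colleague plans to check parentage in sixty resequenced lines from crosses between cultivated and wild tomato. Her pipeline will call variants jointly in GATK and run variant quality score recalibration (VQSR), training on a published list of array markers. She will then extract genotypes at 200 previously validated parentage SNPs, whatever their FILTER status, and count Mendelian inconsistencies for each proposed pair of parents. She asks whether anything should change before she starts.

The training list matters when VQSR decides which SNPs enter an analysis. In tomato, training on markers as supplied can admit a larger, noisier set, so for SNP discovery you would first remove markers that fail hard filters in your own calls. Here, however, the 200 sites are fixed and will be extracted regardless of filter status. VQSR scores and labels sites without altering their genotypes, so either training list gives her the same Mendelian counts. She should run the plan as written.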